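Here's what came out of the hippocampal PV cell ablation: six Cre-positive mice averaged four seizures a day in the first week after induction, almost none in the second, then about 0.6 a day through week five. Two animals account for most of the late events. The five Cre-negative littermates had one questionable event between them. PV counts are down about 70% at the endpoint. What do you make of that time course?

It looks like acute disinhibition, followed by compensation, then possibly chronic epilepsy in a subset. Abrupt PV cell loss best explains week one, and the nearly silent littermates argue against surgery alone. The lull could be a latent period, but your evidence for lasting epilepsy rests mainly on two mice.

I would consider these explanations for the late events, in order:

1. The early seizures remodeled the network. This predicts that those two mice had the heaviest early burden, perhaps including status epilepticus, and now show sclerosis or mossy fiber sprouting. Stain spare sections for NeuN, GFAP and ZnT3.
2. Those two had larger lesions and never fully compensated. A 70% average can hide wide variation, so count by animal, subfield and dorsoventral level, and check for spread outside the hippocampus. Seizures can reduce PV staining, so confirm cell loss with an independent label if available.
3. Clustering exaggerates the three phases. Epileptic mice can go a week or more between clusters. If all six went quiet together, the early decline is convincing, but a distinct latent period is less certain.
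4. Electrode damage or infection added a second insult. Look at the tracks in those two brains.
5. Those two would have seized without ablation. Implanted Vgat knock-in mice can reach your late rate unablated. That may not apply to your PV line, but Cre-negative littermates cannot exclude it, so check any pre-induction EEG before attributing late seizures to cell loss.

The quickest test is to plot every seizure on one timeline per mouse, alongside early seizure burden and PV loss. Then read some raw EEG from week two, both to confirm good signal and to count interictal spikes. Persistent or rising spiking would support ongoing epileptogenesis. Have the questionable control event rescored blind, mixed in with others.

For the next cohort, I would use 10 to 12 mice per group, with a baseline week and eight weeks of continuous recording. Randomize Cre-positive mice to ablation or control treatment and compare their changes from baseline. Take extra brains at one and two weeks to establish when cell loss is complete. Report the proportion with recurrent late seizures, treating the mouse as the unit. If the pattern repeats, suppressing seizures during week one, with EEG confirmation, would test whether they drive the later ones.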